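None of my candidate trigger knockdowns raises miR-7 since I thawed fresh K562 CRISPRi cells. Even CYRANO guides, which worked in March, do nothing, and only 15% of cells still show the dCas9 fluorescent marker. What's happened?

Most of your cells have almost certainly silenced dCas9-KRAB, or been outgrown by cells that don't express it. With only 15% positive, even perfect knockdown in those cells leaves about 85% of the CYRANO in the culture, so any miR-7 rise is heavily diluted. Treat your candidates as untested.

The quickest fix is to thaw an earlier vial, ideally from the stock you used in March, and check the marker by flow after a few days of recovery. You want around 90% positive or better. In parallel, sort the brightest marker-positive cells from the current culture, using parental K562 to set the gate. Expand them for a week or two and check again, as they may need a second sort. If the construct carries a resistance gene, reselection can help, though resistant cells don't always express enough dCas9.

To confirm the cause, sort positive and negative cells from a CYRANO guide culture, if you still have one, and measure CYRANO by qPCR against a non-targeting control. Knockdown only in the positive fraction settles it. If neither shows knockdown, check guide delivery too, using the guide vector's marker and fresh virus. Bear in mind that many guide and dCas9 vectors both use BFP, in which case you'll need to sort cells that haven't received guides, then transduce them.

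Before repeating the candidates, run just the CYRANO and non-targeting guides. About a week after transduction, with guide selection complete, look for at least 80% knockdown and a miR-7 rise like the one in March.

If the marker keeps falling after sorting and there's no good vial, rebuild the line with a UCOE-containing dCas9-KRAB vector, which resists silencing. Once you have working cells, test for mycoplasma and freeze ten or so vials straight away. A quick flow check before each transduction will catch any drift before it costs you another experiment.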